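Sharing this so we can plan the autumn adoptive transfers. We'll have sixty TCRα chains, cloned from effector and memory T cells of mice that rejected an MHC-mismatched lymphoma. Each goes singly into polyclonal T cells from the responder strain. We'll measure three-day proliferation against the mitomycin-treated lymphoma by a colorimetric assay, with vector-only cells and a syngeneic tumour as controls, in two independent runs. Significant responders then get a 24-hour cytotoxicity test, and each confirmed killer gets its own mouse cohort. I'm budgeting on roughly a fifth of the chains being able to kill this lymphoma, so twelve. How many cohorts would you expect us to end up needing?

The figure of twelve counts chains that can kill, but a chain only earns a cohort by first passing the proliferation screen. I need to know how many killers would get through.

My first doubt is whether a lone α chain can confer recognition when paired with random endogenous β chains. Some can, and the one in five estimate presumably allows for that, so I'll keep it. Nonspecific growth should show up against the syngeneic tumour, and two runs plus a killing test should remove most false positives.

False negatives look harder. The lymphoma is MHC-mismatched, so the vector-only cells already contain many alloreactive clones, and each chain must add detectable growth on top of that response. If the cells were activated for transduction, the background rises further. Killing needs only brief contact with a target, whereas expansion needs sustained stimulation and survival, and strongly restimulated effectors may die. If the colour reports metabolism, mitomycin-treated lymphoma cells contribute too, so a good killer erases part of its well's signal.

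A real killer could therefore read no higher than the vector control, and do so in both runs. Nobody would notice, because negatives never reach the cytotoxicity test. I'm fairly confident this will lose chains, though much less sure how many. Supposing that a third to a half of the killers pass, twelve becomes four to six.

As written, I'd expect about five cohorts, which is a rough judgement. I would run the 24-hour killing test on all sixty chains, with the same controls, and allocate mice from that. Twelve is a reasonable budget only with that change.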